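A fly geneticist would expect a full heat shock to be the surest way to trigger a heat-controlled gene. Yet when that gene starts DNA replication in salivary glands, nuclei begin more promptly and more nearly together after 35 °C than after 37 °C. The hotter pulse probably stalls transcription, which then restarts unevenly.

Bacteriologists meet something similar when provoking mutations with ultraviolet light. Some environmental strains look unresponsive at the customary dose but mutate readily at a small fraction of it, probably because heavy exposure kills the would-be mutants. Both responses have a summit that routine practice can overshoot.

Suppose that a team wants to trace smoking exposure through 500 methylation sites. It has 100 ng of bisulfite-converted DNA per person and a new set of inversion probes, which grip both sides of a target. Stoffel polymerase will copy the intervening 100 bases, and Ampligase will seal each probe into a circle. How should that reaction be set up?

Here too someone must choose an intensity, namely the concentration of nucleotide building blocks. Enzyme kinetics recommends a generous supply. But the response that counts is a circle containing the target, and faster copying need not favour it over empty or scrambled circles. The team could pay to sequence little except probes.

In this method, 500 nM nucleotides can yield almost no captured targets. The explanation remains untested, and some laboratories do well with more, so a local check is essential.

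Begin at 5–50 nM and allow 16 hours at 50 °C. Sequence trial reactions at 5, 50 and 500 nM, comparing first the share of reads with inserts and then the number of sites covered. Plan the analysis around roughly half the sites being usable.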